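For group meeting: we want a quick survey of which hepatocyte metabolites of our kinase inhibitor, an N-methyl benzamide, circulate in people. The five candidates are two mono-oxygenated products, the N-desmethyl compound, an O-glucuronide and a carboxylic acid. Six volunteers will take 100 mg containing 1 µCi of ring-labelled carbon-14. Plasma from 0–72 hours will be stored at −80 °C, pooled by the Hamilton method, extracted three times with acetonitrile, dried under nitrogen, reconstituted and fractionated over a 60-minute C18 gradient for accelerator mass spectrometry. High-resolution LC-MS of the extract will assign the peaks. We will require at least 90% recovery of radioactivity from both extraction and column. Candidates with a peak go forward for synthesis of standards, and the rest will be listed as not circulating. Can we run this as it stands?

We can start with whether we would see a metabolite at all. One microcurie in 100 mg is about 22 dpm per microgram, so 10 ng/mL of drug equivalents gives about 0.2 dpm/mL, which is workable for accelerator mass spectrometry. The ring label survives demethylation, and the 100 mg dose gives LC-MS a reasonable chance of assigning peaks. A longer pool captures late metabolites but dilutes early ones, and 72 hours is a sensible compromise for ranking exposure. Poor extraction of the acid or glucuronide would show in our recovery figures if the loss were substantial.

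More extraction and drying improve recovery and concentration, but they also give fragile compounds longer to change. Our 90% criteria only follow carbon-14, so they would be met perfectly if one candidate turned into another. Is there a particular reason to fear that? An ether glucuronide should tolerate this handling, and nothing stated identifies ours as a labile acyl glucuronide.

The N-methyl amide does give us a reason. It is demethylated through an N-hydroxymethyl intermediate, and on an amide that intermediate can persist long enough to circulate. It has the mass of a mono-oxygenated product, so it could be one of our two. It can also lose formaldehyde, particularly with warmth or alkaline pH, to give the N-desmethyl compound with the ring label intact. Storage at −80 °C protects it, but thawing, pooling and drying may not, and plasma drifts alkaline as it loses carbon dioxide.

We do not know that either product has this structure or would decompose. If it did, however, we could list a circulating metabolite as absent and overstate the desmethyl compound. LC-MS of the same extract would agree with the wrong answer. Fortunately, we can test this without synthesising standards.

So we should run one check before processing the volunteers' plasma. We spike fresh hepatocyte incubate into blank plasma, take it through the whole procedure, and compare it with incubate added to processed blank extract just before injection. If the five candidates hold their proportions, we proceed as written. If a mono-oxygenated peak falls as desmethyl rises, we adopt a cold, mildly acidic workup without drying and confirm that it preserves the peak. I am confident this check is worth the short delay.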